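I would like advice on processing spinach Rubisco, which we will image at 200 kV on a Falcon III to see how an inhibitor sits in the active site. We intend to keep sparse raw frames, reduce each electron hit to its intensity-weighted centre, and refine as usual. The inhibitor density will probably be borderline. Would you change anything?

Share out the count for every hit covering five or more pixels, giving each of its N pixels 1/N. On this 300 kV detector at 200 kV, reducing those hits to centroids loses high-resolution information.

Find the hits as connected pixels in thresholded, gain-corrected raw frames, and keep sub-pixel centroids for the smaller ones. Expect roughly 10% more signal-to-noise at half Nyquist, and about 0.1 Å or less in resolution with alignments fixed. For borderline density that is worth having, so count this way and process from motion correction onward.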